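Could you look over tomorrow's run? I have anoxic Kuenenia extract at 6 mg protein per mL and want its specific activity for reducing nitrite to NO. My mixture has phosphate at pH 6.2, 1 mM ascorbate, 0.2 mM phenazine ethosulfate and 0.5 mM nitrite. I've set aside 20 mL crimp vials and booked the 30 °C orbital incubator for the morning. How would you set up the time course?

A rate measured with that platform running could come out too low. Shaking sounds helpful for removing NO, but it has been observed to reduce activity in this assay, so switch the motion off. Dilute your extract 200-fold into the mixture and seal 0.3 mL per vial, which preserves the large headspace that does help. Leave the vials in the dark, follow nitrite for three hours, and fit the linear, blank-corrected decline. The shaking effect is unexplained and rests on little evidence. You can test both conditions with their own blanks, but stay static unless shaking wins.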